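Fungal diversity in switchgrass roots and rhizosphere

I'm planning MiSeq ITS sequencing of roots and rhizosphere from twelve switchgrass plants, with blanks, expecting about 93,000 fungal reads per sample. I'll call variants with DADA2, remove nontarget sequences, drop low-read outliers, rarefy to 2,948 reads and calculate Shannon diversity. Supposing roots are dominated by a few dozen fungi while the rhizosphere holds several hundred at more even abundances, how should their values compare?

The rhizosphere should have clearly higher Shannon diversity, because the index rises with both the number of taxa and the evenness of their abundances. Using natural logarithms, roots dominated by a few dozen fungi might score roughly 2 to 3.5, while several hundred more evenly represented fungi might score roughly 4.5 to 5.5. The exact values will depend on the abundance distributions.

What could undo this is the rarefaction, since 2,948 reads is only about 3% of a typical library and some rare variants will be lost. To change the comparison, however, those variants would have to carry much of the index, and they do not. Shannon diversity weights each variant by its relative abundance, so the rarest contribute very little. A variant making up 1% of the community will still receive about 29 reads, and one at 0.1% will receive about three and be detected around 95% of the time.

The downward bias can be roughly estimated as the number of variants divided by twice the number of reads. For 40 root variants, that is under 0.01 units. For 500 rhizosphere variants, it is about 0.1, or somewhat more with a long tail of rare types. Subsampling therefore narrows the gap slightly, but the expected gap is around two units. The lost variants would matter much more for an estimate of total richness than they do for this index.

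The obvious reading holds. Rhizosphere values should be substantially higher than root values at 2,948 reads, and using the full libraries would give nearly the same picture. Compare the two compartments within each plant, using a paired test such as the Wilcoxon signed-rank test, and report the difference as greater fungal diversity in the rhizosphere.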